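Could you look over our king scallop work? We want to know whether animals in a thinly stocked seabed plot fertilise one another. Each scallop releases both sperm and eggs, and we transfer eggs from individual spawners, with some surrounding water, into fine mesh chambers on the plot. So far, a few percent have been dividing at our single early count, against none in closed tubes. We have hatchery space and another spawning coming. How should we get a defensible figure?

Build the work around larval parentage. King scallops can self, and the water you transfer may contain the mother's sperm. All your embryos could have arisen that way even with blank tubes, so subtracting the tubes cannot give you an outcrossing rate.

1. Keep each animal's eggs separate. Take tissue from donors and ripe neighbours, and note when each spawns, because only overlapping spawners are plausible mates.

2. Match every chamber with a sealed tube from the same animal. Also hold washed eggs, collected as free of sperm as possible, to test for parthenogenesis.

3. Score everything early and again hours later, noting cleavage stage. In corals, limited evidence suggests that selfing can be nearly absent at three hours yet appreciable at six. Scallops may differ, so time first cleavage in a deliberate cross and adjust your schedule. Fresh fertilisation after removal from outside sperm points towards selfing.

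4. Isolate embryos by the four-cell stage and rear them for about 36 hours, checking beforehand that single larvae yield enough DNA. Genotype larvae and adults at several hundred filtered SNPs. Protect this part of the budget, because only genotypes identify the sperm source.

5. Run both CERVUS and COLONY with selfing permitted and the mother entered as a candidate father. Allow for typing errors and unsampled sires, and test the analysis on known hatchery crosses.

6. Inspect the assignments. Selfed larvae have only maternal alleles and remain heterozygous at about half the loci where the mother is. Mitotic clones retain nearly all of these, and outcrossed larvae show foreign alleles. Meiotic parthenogenesis triggered by sperm is difficult to rule out.

7. Multiply total fertilisation by the outcrossed proportion of genotyped larvae. With none outcrossed among n, that proportion's 95% upper limit is about 3/n, which is optimistic if few mothers contributed.

Describe your existing counts as a ceiling on outcrossing, and state that they might be wholly selfing.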